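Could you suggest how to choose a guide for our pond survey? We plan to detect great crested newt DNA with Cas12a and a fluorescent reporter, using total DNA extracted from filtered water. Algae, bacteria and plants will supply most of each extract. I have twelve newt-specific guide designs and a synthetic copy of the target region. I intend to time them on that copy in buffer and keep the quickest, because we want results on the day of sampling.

Make the comparison in pond DNA. With AsCas12a assembled directly in the reaction, synthetic random DNA slows some guides severalfold more than others, so the winner in buffer can lose in a mixture. Guides with purine-rich seeds, meaning the first eight spacer bases, are generally slowed least. For environmental extracts and scarce targets, that rule is an untested starting preference, so let it set your shortlist and let the timings decide.

1. Shortlist designs with purine-rich, low-GC seeds and little spacer structure.
2. Pool extracts from newt-free ponds, and use the pool at the DNA concentration your survey wells will contain.
3. Run each guide in triplicate with and without that DNA, adding synthetic target at the level you need to detect. Include no-target controls, and assemble everything as you will for the survey.
4. Read fluorescence every minute for 16 hours at 37°C. Subtract the controls and record when each trace first exceeds half its maximum.

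Take the guide with the shortest half-time in pond DNA into the survey.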